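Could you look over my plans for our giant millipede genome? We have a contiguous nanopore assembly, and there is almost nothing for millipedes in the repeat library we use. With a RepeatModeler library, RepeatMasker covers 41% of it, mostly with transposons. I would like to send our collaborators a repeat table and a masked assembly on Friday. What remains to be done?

Run standalone Tandem Repeats Finder on a copy with the interspersed repeats hardmasked. Your tools favor dispersed elements and short motifs, so most satellite DNA could still be unmasked. Pool the new intervals with RepeatMasker's, merge overlaps, and divide their length by the assembly size. Send that total, along with the original assembly softmasked over those same intervals. I can't predict your gain, which could be negligible or tens of points. Also run HiTE and show both estimates for each transposon class, since agreement on the interspersed total doesn't validate the breakdown.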